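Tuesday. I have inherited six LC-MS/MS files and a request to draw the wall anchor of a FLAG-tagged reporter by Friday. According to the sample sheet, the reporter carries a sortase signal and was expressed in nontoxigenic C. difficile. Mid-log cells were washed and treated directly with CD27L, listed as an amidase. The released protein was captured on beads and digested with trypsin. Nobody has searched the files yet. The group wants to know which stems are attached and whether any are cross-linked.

My first instinct is to start every candidate at L-Ala. But the amidase label is a presumption, and these cells brought their own hydrolases. Stems from this preparation can begin at D-Glu, making my predictions 71.037 Da too heavy per stem. Worse, a trimmed tetrapeptide has exactly the formula of an untrimmed tripeptide, so I could get a perfect match and draw the wrong thing.

First, I will list stems with and without L-Ala, allowing D-Ala or Gly fourth, and include dimers with either or both stems trimmed.

Next, I will end the reporter peptide at the sorting threonine and add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per meso-diaminopimelate (mDAP) and 57.0215 per Gly. My leading candidate is positions 2–4 ending in D-Ala, at +372.164. I also want positions 2–3 at +301.127, the Gly-ending form at +358.149, and the dimer of the first two at +673.292.

Residue order deserves most of my time. Losing 129.043 while keeping Ala, with y ions shifted by 243.122, puts Glu first. Losing 89.048 puts Ala at a C terminus. An untrimmed tripeptide should lose 71.037 and 200.080 instead. I need several concordant ions that the reporter's residues cannot explain.

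Then I will check linkages. Threonine-containing y ions at +172.085 identify mDAP as the attachment residue. If the dimer loses its only Ala from a C terminus, that supports a 3→3 cross-link.

Finally, I will compare related species, even if they coelute. Alanine-free stems would corroborate trimming, while something 18 Da heavier that readily sheds the excess may be a water adduct.

If +372.164 lacks usable fragments, I will draw D-Glu first and D-Ala last, marked provisional. Stereochemistry is inferred from known wall chemistry either way. I cannot say which enzyme removes L-Ala without a digest of purified, enzyme-free walls.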